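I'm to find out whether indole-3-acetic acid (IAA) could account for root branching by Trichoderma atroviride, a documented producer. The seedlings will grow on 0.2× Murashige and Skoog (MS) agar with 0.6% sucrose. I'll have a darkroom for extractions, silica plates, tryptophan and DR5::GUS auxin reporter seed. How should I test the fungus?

Light destroying IAA is the obvious worry, but the darkroom covers that. What bothers me is naming one component of a mixture by where it stops. Unlike things that behave alike in a separation get counted as one, much as two bacteriophages of similar density can form a single band in a centrifuge tube. Another metabolite could sit at IAA's position, and I'd credit the branching to a hormone I hadn't detected.

Separately, for reasons unknown, proven producers can give no detectable IAA in dilute MS, even when fed tryptophan, and still promote lateral roots. So I'll compare liquid assay medium with potato dextrose broth, each with and without 10 mM tryptophan. After van Urk and Salkowski staining, a spot must match IAA's position and colour and strengthen with tryptophan. Each extract also gets 24 hours on reporter seedlings. A broth-only positive will leave the IAA explanation unsupported, though not excluded.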